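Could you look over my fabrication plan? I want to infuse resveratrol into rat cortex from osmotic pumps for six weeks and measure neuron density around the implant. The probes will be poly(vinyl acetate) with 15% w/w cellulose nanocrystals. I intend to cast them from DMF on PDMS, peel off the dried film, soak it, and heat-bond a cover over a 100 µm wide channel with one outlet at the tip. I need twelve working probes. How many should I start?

Change the process first, because those cast channels will lose half to three quarters of their depth in soaking and bonding. A drug that never arrives would look ineffective.

Redraw the channel at 50 µm wide, since even pressed 100 µm channels can collapse in rat cortex after passing bench tests. Give it two angled side outlets, which gather less debris than your tip opening.

Vacuum-dry the cast film for a week at 60 °C. Then comes the essential step: leave it on the mold and press both between PTFE sheets at 90 °C for one hour. Nobody can give you a firm pressure, so start with the lowest that carries the channels through bonding.

Demold, soak the film and a pressed cover overnight in 20 °C water, and bond at 50 °C for 15 minutes.

Submerge each probe and drive air through at 100 µL/h from a 3 mL syringe. Keep those that bubble only at the outlets with less than 1000 g on the plunger. Expect to reject roughly 40%, and start twenty-four to leave a margin.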